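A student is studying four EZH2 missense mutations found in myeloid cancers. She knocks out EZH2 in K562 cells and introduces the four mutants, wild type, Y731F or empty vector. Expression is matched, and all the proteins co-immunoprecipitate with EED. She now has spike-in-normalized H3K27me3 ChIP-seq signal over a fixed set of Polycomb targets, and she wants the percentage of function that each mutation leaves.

**Question 1. Which sample should define 0%, and how is activity calculated?**

She should use Y731F, which is catalytically dead but still joins PRC2. For each replicate, activity is 100 × (mutant signal − Y731F signal)/(wild-type signal − Y731F signal).

**Question 2. Empty vector also has no EZH2 activity. What is wrong with using it?

Knockout can increase EZH1 protein, and rescue reverses the increase regardless of catalysis. Empty-vector cells may consequently keep H3K27me3 that is absent from the mutants' background. Subtracting it hurts weak mutants most. For practice, put Y731F at 10 units, empty vector at 25, a mutant at 25 and wild type at 110. That mutant retains 15% activity, yet scores nothing against empty vector.

**Question 3. How can she tell whether this matters in her cells?**

She should score empty vector on the Y731F scale and probe every arm for EZH1. The gap has no known general size, and EZH1 has not been proved to cause it. If the baselines match, either is acceptable. A modest gap affects percentages more than a simple call of defective or normal.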